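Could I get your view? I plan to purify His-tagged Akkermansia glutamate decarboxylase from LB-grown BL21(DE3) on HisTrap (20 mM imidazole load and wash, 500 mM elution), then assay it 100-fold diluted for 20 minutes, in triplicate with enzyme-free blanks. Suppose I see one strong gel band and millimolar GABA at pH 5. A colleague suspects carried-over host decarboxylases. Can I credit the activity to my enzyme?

Yes, with that result I would credit the activity to your enzyme.

My worry was that BL21(DE3) has its own glutamate decarboxylases, GadA and GadB. They work well at acidic pH, your enzyme-free blanks wouldn't reveal them, and at about 53 kDa they could sit close to your band. But how much would have to get through?

Making 1 mM GABA in 20 minutes takes 0.05 µmol per minute per mL of reaction. Allowing for the 100-fold dilution, that is 5 units per mL of your stock, and more if you see several millimolar. If I give the host enzyme roughly 50 units per mg, you would need around 0.1 mg/mL of it in the eluate. In a preparation of a few mg/mL, that is several percent of the protein, so trace carryover falls well short.

Could the column retain that much? I can't see a good reason why it would. GadA and GadB are induced mainly by acid stress and stationary phase, and should be minor beside an overexpressed protein in an ordinary LB culture. They have no His tag and aren't among the usual persistent contaminants on nickel resin. Loading and washing in 20 mM imidazole removes most weak binders, so nearly all of the host enzyme should leave in the flow-through and wash while yours is concentrated on the column.

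For the host to explain your result, then, an untagged enzyme would have to be heavily enriched while the decarboxylase you actually purified did almost nothing. That is too unlikely to hold you up. Subtract the blanks, give the mean and spread of your triplicates, and report that the purified recombinant Akkermansia enzyme converts glutamate to GABA at pH 5.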